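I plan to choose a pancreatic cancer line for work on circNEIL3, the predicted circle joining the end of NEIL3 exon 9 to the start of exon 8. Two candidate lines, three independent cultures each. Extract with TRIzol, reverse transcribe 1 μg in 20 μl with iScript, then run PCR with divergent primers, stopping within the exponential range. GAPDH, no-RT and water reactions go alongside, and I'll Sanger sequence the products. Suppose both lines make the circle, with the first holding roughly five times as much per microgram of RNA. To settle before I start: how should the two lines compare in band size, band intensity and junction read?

Divergent primers point away from each other on linear NEIL3 mRNA, so they should give no product from it. On the circle they face each other across the back-splice junction. Product length depends on the primer positions and the sequence between them, which are the same in both lines. iScript includes random primers as well as oligo(dT), so the circle will be copied despite having no poly(A) tail.

Intensity depends on starting copy number. With equal RNA input and similar amplification efficiency, a fivefold difference is preserved through the exponential range and corresponds to about 2.3 cycles. Both lines need the same cycle number and an unsaturated gel exposure. GAPDH will reveal any gross difference in input or reverse transcription, and the three cultures will show how consistent the gap is.

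Could reverse transcription distort the comparison? The enzyme can travel round a circle more than once, giving several junction copies per molecule and sometimes faint larger PCR products. However, the same circle meets the same enzyme in both lines, so any inflation should be shared and leave the ratio about the same. The shortest product should still dominate.

Sanger sequencing reports which sequence was amplified, and its peak heights are not a measure of the original abundance. The weaker product may need more material for a clean trace, but its bases will match.

Both lines should therefore give a main band of the same size, with the first roughly five times as intense, allowing for the limited precision of gel measurement. GAPDH should be similar, and the no-RT and water lanes should be empty. Both reads should show the end of exon 9 running directly into the start of exon 8. The first line is the one to choose for higher endogenous circNEIL3, for example for knockdown work.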